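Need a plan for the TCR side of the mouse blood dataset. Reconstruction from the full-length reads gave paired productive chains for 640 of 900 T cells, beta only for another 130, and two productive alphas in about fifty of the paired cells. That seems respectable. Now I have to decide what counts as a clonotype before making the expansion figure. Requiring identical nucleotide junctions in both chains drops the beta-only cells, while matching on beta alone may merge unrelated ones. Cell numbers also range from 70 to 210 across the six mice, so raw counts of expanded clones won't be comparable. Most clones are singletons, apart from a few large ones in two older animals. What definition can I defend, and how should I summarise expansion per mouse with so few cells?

I'd define clonotypes within each mouse by identical V genes, J genes and nucleotide junctions in both chains. Dual-alpha cells are expected at this frequency and can match on beta plus either alpha. Beta-only cells go into a sensitivity analysis, joining a clone only when their beta matches exactly one.

For expansion, I'd report the fraction of cells in clones of two or more, averaged over 1,000 subsamples to the smallest mouse's paired count. The probability that two cells drawn without replacement share a clonotype is a useful companion, since sample size doesn't bias it.

The figure would show one point per mouse beside stacked clone-size bars labelled with cell numbers. I'd keep the age observation descriptive with only two expanded animals, and note that singletons may belong to undersampled clones.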